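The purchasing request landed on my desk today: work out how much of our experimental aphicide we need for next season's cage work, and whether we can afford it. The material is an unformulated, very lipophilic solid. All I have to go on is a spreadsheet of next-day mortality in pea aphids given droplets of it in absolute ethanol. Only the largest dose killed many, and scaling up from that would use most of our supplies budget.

I need the potency measured again with 0.01% Tween-80 in every dose and control before I price anything. Ethanol can dissolve this material perfectly while delivering little of it through the cuticle. The apparent dose requirement could be ten times too high or worse, and my order would inherit that error.

I will dilute 1% Tween-80 in ethanol hundredfold and make the entire dose series in that vehicle, extending it downward. A matching series in ethanol alone will have its own control. About ten aphids per dose in each of three cohorts should do. At 24 hours I want control deaths under 10%, and I will fit curves after applying (T − C)/(1 − C) to the treated and control proportions dead.

I cannot just divide the old estimate by ten. Evidence for the size of this effect is sparse, and I must check that our aphids tolerate the additive. Nor does a droplet LD50 give a spray rate. I will follow with a leaf pilot containing the same surfactant level, read through 72 hours, and base the order on its effective rate and our total treated area.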